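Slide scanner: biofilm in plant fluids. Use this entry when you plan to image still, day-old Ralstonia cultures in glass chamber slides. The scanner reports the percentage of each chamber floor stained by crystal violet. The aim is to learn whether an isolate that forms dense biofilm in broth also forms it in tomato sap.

1. Scan bare chambers first, because ample biofilm in sap needs no further check.
2. If coverage is sparse, repeat in sap on both bare glass and glass coated with carboxymethyl cellulose–dopamine. Bare glass risks a false negative, and coating gives about six times the coverage, though this is known for only one strain.
3. Subtract a stained, cell-free chamber of each kind, because the scanner would count any dye in the coating.
4. Adopt coated slides if net coverage rises. Otherwise, investigate nutrients, time and flow.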